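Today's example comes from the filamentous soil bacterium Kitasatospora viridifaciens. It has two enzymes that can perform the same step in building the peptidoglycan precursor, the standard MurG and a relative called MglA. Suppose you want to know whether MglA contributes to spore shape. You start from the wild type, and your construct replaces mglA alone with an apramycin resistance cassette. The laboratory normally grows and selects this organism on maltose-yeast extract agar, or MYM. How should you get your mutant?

Before choosing plates for any wall gene, ask what the cell must rely on once that gene is gone. When you delete murG in this species, it has to fall back on MglA. That mutant can be unrecoverable on MYM, although it grows there normally once established. So you select it on the high-sucrose medium LPMA and transfer it afterwards. Nobody has yet established why this helps.

Now look at which gene we are removing. It is mglA, and the parent is wild type, so MurG carries on doing its usual job. The cell never has to switch to a backup, and this deletion is readily obtained on MYM.

We therefore go ahead as usual. Introduce the construct by conjugation, select with apramycin, and remove the donor with nalidixic acid. Restreak on MYM and look for colonies that keep the cassette but have lost the vector backbone. Check by PCR that no intact mglA remains. Then grow several independent mutants beside the parent for about a week and examine their spores.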